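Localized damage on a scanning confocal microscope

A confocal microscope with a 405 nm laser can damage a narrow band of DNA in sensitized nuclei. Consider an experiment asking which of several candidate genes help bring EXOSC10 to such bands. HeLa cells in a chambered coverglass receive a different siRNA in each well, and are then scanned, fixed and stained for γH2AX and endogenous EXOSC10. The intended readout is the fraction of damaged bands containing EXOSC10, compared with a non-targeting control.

This comparison requires readily visible bands in the control well. EXOSC10, however, is concentrated in nucleoli, whose brightness overwhelms a thin band whichever laser produced it. Direct staining therefore tends to undercount recruitment.

The remedy is to disperse the protein by suppressing ribosomal RNA synthesis. Incubate each well in 40 nM actinomycin D for the hour preceding its scan, and maintain that concentration in the imaging medium. Fix at 30 minutes after damage and score against γH2AX as planned.

Selectivity determines success. The low concentration acts preferentially on RNA polymerase I. A high one, such as 8 µM, also stops polymerase II, whose activity appears necessary for recruitment. Continued ethynyl uridine incorporation in the nucleoplasm shows that transcription there has been spared.

Verify in unscanned cells that every siRNA condition undergoes equivalent redistribution, since unequal release could imitate a recruitment defect. The evidence for improved visibility is qualitative, so pilot treated and untreated wells on the instrument, with a drug-only well for background γH2AX. Any subsequent RPA, RAD51 or repair assay should be performed without the drug.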